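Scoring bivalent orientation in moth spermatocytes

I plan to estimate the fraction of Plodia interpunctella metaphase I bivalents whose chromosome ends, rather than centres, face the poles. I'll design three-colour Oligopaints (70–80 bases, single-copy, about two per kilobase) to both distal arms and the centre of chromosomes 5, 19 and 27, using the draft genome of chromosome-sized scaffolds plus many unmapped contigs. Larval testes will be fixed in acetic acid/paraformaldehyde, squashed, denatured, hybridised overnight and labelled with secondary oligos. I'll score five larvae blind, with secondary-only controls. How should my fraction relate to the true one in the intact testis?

Picture a spermatocyte during dissection. It sits within its cyst, with each bivalent held by spindle microtubules. A long wait in cold or drying saline could weaken those attachments, but a few minutes at room temperature is unlikely to turn compact, attached bivalents through a right angle. Once the fixative arrives, active movement stops, so denaturation and overnight hybridisation give them no chance to reorient.

The cell is then flattened. This stretches distances and may rotate an occasional bivalent, but it would have to rearrange the end and centre signals relative to the plate in many cells to shift your fraction much. That is unlikely in intact, side-on plates, which also reveal the pole axis if the spindle is poorly preserved.

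The cell might also belong to the apyrene lineage, whose irregular meiosis becomes common in older larvae. Its scattered, poorly paired chromosomes look different from an orderly eupyrene plate, so it should rarely be mistaken for one.

I would expect your fraction to approximate the true one for these three chromosomes in eupyrene metaphase I, with no strong bias either way. Fix promptly, score aligned side views, and report ambiguous bivalents separately.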